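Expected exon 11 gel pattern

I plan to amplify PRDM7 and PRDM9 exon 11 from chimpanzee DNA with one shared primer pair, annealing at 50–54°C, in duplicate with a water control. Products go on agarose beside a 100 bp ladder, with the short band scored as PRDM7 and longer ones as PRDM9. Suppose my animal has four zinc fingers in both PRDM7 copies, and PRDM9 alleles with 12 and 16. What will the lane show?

Let's work out what the gel sees, which is DNA length for position and DNA mass for brightness. Each zinc finger repeat adds 84 bp, so our arrays contribute 336, 1,008 and 1,344 bp, plus the flanking sequence amplified by the primers. The two PRDM7 copies run together.

Could size give us the wrong identity? A PRDM9 allele would need about four fingers to overlap PRDM7, and ours have 12 and 16, so that cannot happen in this animal. Annealing at 50–54°C could allow a nonspecific product, which the water control would not exclude, but it would have to be strong and close to a predicted size to fool us. Without the intended targets, we would expect a blank lane or unrelated bands, with no reason for them to match our predicted spacing.

Could anything hide a band? The short product has twice the starting copies of either long allele and should amplify more efficiently. With good DNA and adequate extension time, that should weaken the PRDM9 bands without erasing them, particularly as longer molecules bind more dye. Mispaired repeats may add faint bands or a smear.

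We should therefore see three main bands: a short, probably brightest PRDM7 band, and two PRDM9 bands about 670 and 1,010 bp longer, assuming similar flanks in both genes. The upper pair will be 336 bp apart and should resolve on roughly 1–1.5% agarose, with the water lane blank. They may run beyond the top of a 100 bp ladder, so adding a 1 kb ladder would help us size them.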